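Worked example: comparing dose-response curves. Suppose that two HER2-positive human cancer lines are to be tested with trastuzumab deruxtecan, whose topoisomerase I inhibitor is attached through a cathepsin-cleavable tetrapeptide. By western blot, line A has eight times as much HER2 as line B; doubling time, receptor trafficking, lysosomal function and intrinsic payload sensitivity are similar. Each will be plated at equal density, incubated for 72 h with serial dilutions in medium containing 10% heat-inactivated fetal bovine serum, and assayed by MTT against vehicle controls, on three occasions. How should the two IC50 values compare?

With trafficking and payload sensitivity matched, drug delivery should follow the number of occupied receptors. At low concentrations, line A should take up roughly eight times as much conjugate, assuming the blot reflects surface HER2.

One thing that could erase this difference is linker cleavage in the medium, since free payload enters cells regardless of HER2. However, the tetrapeptide is quite stable in serum, lysosomal cathepsins work poorly at neutral pH, and your serum is diluted and heat-inactivated. Allowing roughly 0.1 to 1% release over 72 h, with eight payloads per antibody, 1 nM conjugate yields 0.008 to 0.08 nM free drug, against the low nanomolar levels needed to inhibit growth. You would need release of tens of percent to compete at that dose. Free drug could matter at tens to hundreds of nanomolar conjugate, but should not mask targeting below that.

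Depletion could narrow the gap slightly. Roughly 5,000 cells with a million receptors each in 100 µL amount to 0.08 nM HER2, so line A could consume a noticeable share of the lowest doses. That would nudge its IC50 upward without reversing the order.

Saturation works the other way. Binding levels off at a few nanomolar, so if A needs 5% occupancy for half inhibition, B needs about 40%, which takes roughly thirteen times the concentration. If A needs much more than 12%, B may not reach half inhibition through HER2 alone, particularly as this payload acts slowly and mainly on replicating cells.

You should expect line A to have the lower IC50, plausibly by several-fold to an order of magnitude or more, though not by exactly eightfold. Run the comparison as planned, spanning roughly 0.001 to 100 nM, and report maximal inhibition too. If B never crosses 50%, give its IC50 as greater than the top dose.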